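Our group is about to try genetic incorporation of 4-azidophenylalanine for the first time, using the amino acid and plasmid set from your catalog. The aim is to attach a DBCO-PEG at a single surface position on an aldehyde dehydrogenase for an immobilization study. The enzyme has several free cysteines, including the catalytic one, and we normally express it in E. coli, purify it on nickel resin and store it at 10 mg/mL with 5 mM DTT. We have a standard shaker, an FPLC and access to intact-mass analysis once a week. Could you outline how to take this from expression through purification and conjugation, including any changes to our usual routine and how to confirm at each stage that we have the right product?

The main change is to omit DTT and TCEP until after conjugation, because they reduce the azide. Protect the amino acid, cultures and protein from light.

Put TAG at an exposed site away from the active site and subunit interfaces, with a C-terminal His tag to select full-length protein. Cotransform BL21(DE3), add 1 mM azidophenylalanine at OD600 0.5, induce both plasmids as their promoters require, and express overnight at 20 to 25 °C. A parallel culture without the amino acid should give little full-length protein on a gel.

Purify on nickel, then gel-filter into degassed phosphate-buffered saline with 1 mM EDTA, with the UV lamp off if practical. Flash-freeze aliquots at about 2 mg/mL while awaiting MS. Expect +41 Da relative to phenylalanine at that position. A peak 26 Da below the expected mass indicates the unreactive amine.

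React 20 to 50 µM protein with 3 to 5 equivalents of DBCO-PEG overnight at 4 °C. DBCO also reacts slowly with thiols, so treat wild-type enzyme alongside. If it labels, shorten the reaction or reversibly block cysteines with 1 mM MMTS and desalt first.

Remove excess PEG by gel filtration, restore DTT, which also removes the block, and compare activity with untreated enzyme. Look for one shifted band by SDS-PAGE, since polydisperse PEG complicates intact MS.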